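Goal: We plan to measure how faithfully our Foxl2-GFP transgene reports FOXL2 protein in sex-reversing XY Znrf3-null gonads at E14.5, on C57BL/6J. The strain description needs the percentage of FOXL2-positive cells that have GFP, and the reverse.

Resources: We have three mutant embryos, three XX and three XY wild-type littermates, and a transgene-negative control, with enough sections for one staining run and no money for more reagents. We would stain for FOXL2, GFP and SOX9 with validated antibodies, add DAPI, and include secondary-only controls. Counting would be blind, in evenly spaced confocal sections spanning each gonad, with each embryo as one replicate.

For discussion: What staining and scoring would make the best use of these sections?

Both percentages can come from the same cells, provided we choose those cells without favouring either marker. FOXL2, GFP, SOX9 and DAPI fit into four ordinary confocal channels, so we have no need to divide the sections between stains. SOX9 earns its place because sex reversal may be incomplete, and it will show whether any GFP-positive cells lacking FOXL2 have taken on a Sertoli identity.

Cell numbers are unlikely to limit us. With 300 positive cells per embryo, agreement near 90% has a counting uncertainty of about three or four percentage points, somewhat more if mismatches cluster. Differences between mutants could easily exceed that, so treating each embryo as one replicate is right. Evenly spaced sections also protect us against sampling only the poles or centre of an ovotestis.

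Crowding could mislead us if the GFP is cytoplasmic, since FOXL2 is nuclear and neighbouring cells are tightly packed. However, nuclei are around 6 to 8 µm across and an optical section is about 1 µm thick, so we should be able to assign most signal correctly in single planes. Autofluorescent blood cells and nonspecific staining are covered by the transgene-negative and secondary-only controls, while the XX and XY littermates show us the expected positive and negative patterns.

GFP can persist for a day or so, which is substantial when FOXL2 expression began only two or three days earlier. We might therefore see GFP in cells that have since lost FOXL2. That would be a real limit on how faithfully the transgene reports the protein at E14.5, and so it belongs in the result we are trying to measure.

We should go ahead with the four-channel stain as planned. Working blind, we would pick nuclei by DAPI and score each marker separately against thresholds set from the controls. For each embryo, we then divide the double-positive count by all FOXL2-positive cells for one percentage and by all GFP-positive cells for the other, showing the three mutants individually with their counts. We can be fairly confident that this will give the strain description what it needs.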